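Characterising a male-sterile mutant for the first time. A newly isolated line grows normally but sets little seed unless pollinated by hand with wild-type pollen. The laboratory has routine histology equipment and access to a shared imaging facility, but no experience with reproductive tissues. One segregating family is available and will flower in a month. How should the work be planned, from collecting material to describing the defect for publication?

First establish whether pollen is absent, dead, trapped or unable to germinate, then section anthers to find when development diverges from fertile siblings.

- Before flowering, practise on wild-type anthers and book imaging.
- At flowering, score segregation and seed set, make reciprocal crosses, and photograph anther opening. Run Alexander staining of intact anthers and pollen germination on at least five plants per class.
- Meanwhile, collect buds by length, vacuum infiltrate with FAA, fix overnight and store in 70% ethanol.
- Stain 8 µm paraffin sections with toluidine blue. For finer tapetal detail, fix extra buds in glutaraldehyde for resin.
- Follow up with DAPI for nuclei, aniline blue for tetrads or phloroglucinol plus lignin autofluorescence for unopened anthers. Phloroglucinol mainly detects coniferaldehyde residues, so weak staining alone does not establish lignin loss or explain poor shedding.

Publish the earliest defect with stage-matched images, treating plants as replicates. Keep seed from sterile plants crossed with fertile siblings to maintain the line.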